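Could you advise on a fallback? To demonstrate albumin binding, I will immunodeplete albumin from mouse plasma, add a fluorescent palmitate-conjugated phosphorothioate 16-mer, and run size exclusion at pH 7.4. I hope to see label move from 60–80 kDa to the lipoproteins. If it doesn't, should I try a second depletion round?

You would be inferring leftover albumin from size alone, and things of equal size are easily mistaken for whichever one we expect. Spectroscopists face this in mouse lumbar cord, where the supposed myo-inositol peak is probably mostly overlapping glycine. You might keep stripping albumin while another protein holds your probe.

Even in albumin-knockout plasma, such a conjugate can stay at 60–80 kDa. One unproven candidate is histidine-rich glycoprotein, which binds tightly without needing palmitate.

Measure residual albumin by immunoassay. Then rank it, that glycoprotein, transferrin and lipoproteins by concentration divided by Kd, testing conjugated and unconjugated probe. Deplete the strongest remaining candidate and add it back. If it carries the probe, the peak should shrink and then recover.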